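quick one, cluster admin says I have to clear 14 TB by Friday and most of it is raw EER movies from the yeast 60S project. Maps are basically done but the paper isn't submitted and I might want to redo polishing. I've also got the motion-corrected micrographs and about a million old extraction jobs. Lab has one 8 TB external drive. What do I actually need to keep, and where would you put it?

Keep the raw movies, since polishing needs them and they're irreplaceable. Also keep the gain reference, optics details, final particle STAR files, motion correction metadata, half maps, masks and models. Old extractions and corrected micrographs can be regenerated, so delete those images, sparing the final particle stack.

The movies probably won't fit in 8 TB, and EER barely compresses, so ask your admin today about tape or institutional archive space. EMPIAR is free and can hold them until publication, but may not finish by Friday.

Failing that, put only movies contributing final particles on the drive, and buy another for any overflow. Start now, as filling it takes most of a day. Preserve the directory structure and verify checksums before deleting.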